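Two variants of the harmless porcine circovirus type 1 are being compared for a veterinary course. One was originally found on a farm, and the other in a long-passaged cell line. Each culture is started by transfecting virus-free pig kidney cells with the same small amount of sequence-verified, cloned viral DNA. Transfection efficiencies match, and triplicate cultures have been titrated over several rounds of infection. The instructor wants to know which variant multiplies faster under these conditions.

The analysis follows from what enters the cells. When the inoculum is a virus stock, each infectious unit may bring along r defective interfering particles. Random delivery then gives roughly 1 − exp(−r × MOI) of the infected cells a defective companion. Stocks with different passage histories can differ in r enough to distort a comparison even at an MOI of 0.01, which calls for a dose series anchored at 0.001.

These cultures, however, begin with verified cloned DNA. No virus stock is added, so the starting r is zero for both variants, wherever they were first found. The single matched input is sufficient.

During exponential growth, titer follows V(t) = V₀ × exp(kt). Taking logarithms gives ln V(t) = ln V₀ + kt, so the slope is the growth rate. Fit log titer against time, variant and their interaction, using points before the plateau and allowing for repeated samples from each culture. Report the difference in slopes, with its confidence interval, as the difference between the variants in these cells.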